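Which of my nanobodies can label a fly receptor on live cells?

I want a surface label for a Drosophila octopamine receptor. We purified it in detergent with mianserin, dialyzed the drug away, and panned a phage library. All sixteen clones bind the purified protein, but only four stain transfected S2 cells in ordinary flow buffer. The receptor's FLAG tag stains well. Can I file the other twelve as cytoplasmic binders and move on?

Best answer: Not yet. Put mianserin back and restain all sixteen. A nanobody can contact both the receptor and a drug in its pocket, binding too weakly to detect on cells without that drug. Such clones can emerge even after thorough washout, so your negative stain cannot identify which face they recognize.

Compare vehicle, mianserin, octopamine, and two structurally different antagonists. If cells are scarce, keep vehicle and mianserin itself, since even a close analog may fail.

Give cells 10 µM ligand for 30 minutes at 4°C, then add an equal volume of 500 nM nanobody for an hour. Maintain 5 µM ligand in every subsequent buffer, including at the cytometer. Use more if Kd exceeds about 50 nM, as is likely for octopamine. Gate on FLAG and look for fivefold staining over receptor-negative cells given the same ligand.

Leave clones that never stain unassigned, and try them on permeabilized cells. The evidence comes from a single peptide receptor, so only this comparison will show whether yours behaves similarly. Any rescued label will also need its drug during imaging.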